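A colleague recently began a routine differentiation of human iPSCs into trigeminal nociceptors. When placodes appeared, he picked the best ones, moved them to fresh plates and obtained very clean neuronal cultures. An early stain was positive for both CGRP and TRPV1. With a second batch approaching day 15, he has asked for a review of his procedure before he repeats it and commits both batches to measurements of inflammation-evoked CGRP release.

**Review**

The picking step should go. The flat cells he discarded probably supply a signal that holds the neurons to a peptidergic fate. His first batch is likely to lose CGRP as it matures, and the early stain offers no reassurance, since both fates show those markers at first. Lasting RUNX1 and RET without CGRP would confirm the switch.

Simply leaving the second batch in place would preserve its fate but let it overgrow. He should passage it as follows.

1. Coat the receiving plates with Matrigel.
2. At about day 15, detach placodes and flat cells together with Accutase. Follow digestion under the microscope and gently disperse them to single cells. Retaining both populations matters more than anything else here.
3. Suspend the mixture in medium supplemented with N2, B27 lacking vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. Multiply the well area in cm² by 200,000 and seed that many total cells.
5. Continue to at least day 55, avoiding untested cleanup by sorting or antimitotics.

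He should then check identity by staining for CGRP alongside a neuronal marker. The great majority of neurons should be positive, although the wells will still hold other cells. Roughly half the neurons should respond to 10 µM capsaicin.

To check release, he should run an ELISA after 24 hours of inflammatory soup and divide by the vehicle value, expecting a ratio of around three to five. Four hours in 80 mM KCl provides a positive control. Sumatriptan at 10 µM, present from one hour before stimulation until collection, should blunt the evoked response. All conditions need the same forskolin concentration because it promotes secretion.

The approach rests on little evidence, and the signal is unidentified, so his own line should pass these checks before he scales up.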